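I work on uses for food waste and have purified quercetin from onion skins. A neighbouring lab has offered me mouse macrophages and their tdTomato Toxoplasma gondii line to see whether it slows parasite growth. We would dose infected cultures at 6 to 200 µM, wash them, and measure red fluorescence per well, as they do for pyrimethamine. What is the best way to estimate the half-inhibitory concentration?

Each reading sums reporter light and anything else passing the filters. Flavonol aglycones like yours can contribute at tens of micromolar, even in washed, blank-corrected macrophage cultures, making parasites seem more plentiful.

Estimate potency from fixed, Giemsa-stained sister cultures instead. Inspect 200–500 macrophages in each, and score percent infected × mean parasites per infected cell. Fit 100 × (1 − treated score/vehicle score) against concentration.

Evidence for your particular pairing is thin, so also dose, wash and read uninfected macrophages. Trust fluorescence only where they match vehicle and infected wells do not brighten with dose.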